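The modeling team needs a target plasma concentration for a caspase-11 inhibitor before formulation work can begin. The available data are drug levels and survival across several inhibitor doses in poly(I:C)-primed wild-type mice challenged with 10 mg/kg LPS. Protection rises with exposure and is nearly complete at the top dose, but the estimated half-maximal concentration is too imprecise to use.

Most people would add animals and refit the curve. That could yield a precise concentration for the wrong target. At this challenge, primed mice may need both TLR4 and caspase-11 to die, so the curve could describe TLR4 blockade.

Repair the assay before refitting. Pilot ultrapure LPS in PBS at around 25 mg/kg in primed wild-type, Tlr4−/− and Casp11−/− mice, since that figure is not established across colonies or lots. Monitor for longer than 48 hours to catch late deaths. Keep the lowest challenge that dependably drives the Tlr4−/− group to humane endpoints while the Casp11−/− group does better. If there is none, derive the concentration from another readout.

Repeat the exposure series there, including treated and vehicle Tlr4−/− arms. Use concurrent Casp11−/− survival, probably near one quarter, as the expected ceiling, and calculate group sizes accordingly. Do not soften the challenge to regain a taller curve.

Give the formulators a target only if protection persists without TLR4 and binding or enzyme measurements support action on caspase-11.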